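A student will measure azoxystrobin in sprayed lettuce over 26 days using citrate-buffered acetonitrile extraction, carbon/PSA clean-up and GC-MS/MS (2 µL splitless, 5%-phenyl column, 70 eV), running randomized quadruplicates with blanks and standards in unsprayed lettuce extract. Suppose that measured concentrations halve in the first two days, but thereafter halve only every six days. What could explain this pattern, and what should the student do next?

A single first-order process has a constant half-life. Here the rate constant falls from about 0.35 to 0.12 per day, so either the loss slows or the measurement changes over time.

Lettuce compounds left in the extract can alter the GC response, usually enhancing it by shielding active sites in the inlet. However, the standards are prepared in lettuce extract and share that effect, and any constant proportional error would shift the log-concentration curve without bending it. A six-day half-life would leave about 79% after two days, against the 50% observed. To create that gap, the response would have to fall by more than a third between extracts of lettuces only two days apart in age, given identical clean-up. That is implausible, and randomization prevents instrument drift from tracking harvest date.

The pattern is readily explained by where the fungicide sits. Just after spraying, much of it lies on the leaf surface, exposed to light and to removal by any rain or overhead watering. Evaporation should contribute little because azoxystrobin has a very low vapour pressure. Residue that enters the wax and tissue, or lies between sheltered leaves, declines more slowly through metabolism and dilution by growth. As the exposed fraction disappears, this slower fraction dominates.

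The student should plot log concentration against time, fit both a single first-order model and a biphasic model, such as a double exponential, and compare their residuals and AIC. The report should give both rate constants and the times to 50% and 90% loss, which are roughly 2 and 16 days. Extrapolating the initial half-life would wrongly predict 90% loss within about a week.

The result is best read as real biphasic dissipation, probably rapid surface loss followed by slower decline of protected residue, and the student should model and report it as such.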